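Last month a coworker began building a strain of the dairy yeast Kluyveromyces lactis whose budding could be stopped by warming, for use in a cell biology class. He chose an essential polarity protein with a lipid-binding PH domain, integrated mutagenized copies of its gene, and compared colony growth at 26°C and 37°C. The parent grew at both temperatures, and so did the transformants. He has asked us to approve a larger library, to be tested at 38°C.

Add plates at 33°C and 35°C before going any hotter, and retain mutants that fail there even if they grow at 37°C. His design can only find alleles that are defective at its top temperature. Heat also provokes cellular responses, and these can restore function. In Saccharomyces cerevisiae lacking BOI2, certain full-length Boi1 mutants cannot support growth at 35°C but can at 37°C, possibly because increased PI(4,5)P2 makes up for a weak PH domain. A larger library would not fix that blind spot.

The precedent covers one gene in one strain background, so it may not hold in K. lactis. He should keep the 37°C plate and proceed as follows.

1. Rescreen the existing transformants at the added temperatures, which is the cheapest test.
2. If he needs a new library, build it on a centromeric plasmid that works in K. lactis. For BOI1, plasmids succeeded where integration did not, although integration works for some other genes.
3. Cover the strain with the wild-type gene on a URA3 plasmid, and delete the chromosomal copy and any redundant paralog. Introduce the library, then remove the covering plasmid on 5-FOA at 26°C.
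4. Replica plate at 26°C, 33°C, 35°C and 37°C, recording the real shelf temperatures. Score after two days, and expect to search thousands of colonies per useful allele.
5. Save everything that grows at 26°C and fails on any warmer plate. Compare serial dilutions with the parent at all four temperatures, and use that profile to set each allele's restrictive temperature.
6. Verify rescue by the wild-type gene, sequence the allele, and rebuild the mutation in the same vector. Profile it again after any tagging, truncation or integration.

The class instructions should give the exact verified temperature and call for a thermometer in the incubator. If the chosen allele recovers with extra heat, students who turn up the dial would see budding continue.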